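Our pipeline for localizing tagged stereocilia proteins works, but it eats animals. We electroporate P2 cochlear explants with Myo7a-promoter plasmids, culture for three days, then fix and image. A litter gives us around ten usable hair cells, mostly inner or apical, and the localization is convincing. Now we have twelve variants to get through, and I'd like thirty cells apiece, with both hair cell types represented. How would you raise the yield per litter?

I'd change both promoter and delivery. The standard Myo7a promoter is weak in apical outer hair cells and essentially off in basal ones, which may explain your skew. Try CAG or CMV on your current rig, accepting some labeled supporting cells.

Then switch to AAV if your tagged coding sequence and new promoter fit within about 4.7 kb. Apply Anc80L65 or AAV-PHP.B to P1 or P2 explants at around 10¹⁰ to 10¹¹ genomes each, in a small volume overnight, and culture for five to seven days. Both can transduce inner and outer hair cells, so a few explants could cover each variant. Pilot the wild type against your existing localization before packaging all twelve, scoring both cell types by turn, and titrate down if overexpression spreads the signal.

For larger inserts, try injectoporation, which delivers plasmid between the hair cells before pulsing and reaches outer hair cells well. With your current rig, try P0 to P1 tissue and 1 to 2 µg/µl endotoxin-free DNA.

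Either way, halve each cochlea and distribute the pieces so that every variant gets both regions from at least three pups.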